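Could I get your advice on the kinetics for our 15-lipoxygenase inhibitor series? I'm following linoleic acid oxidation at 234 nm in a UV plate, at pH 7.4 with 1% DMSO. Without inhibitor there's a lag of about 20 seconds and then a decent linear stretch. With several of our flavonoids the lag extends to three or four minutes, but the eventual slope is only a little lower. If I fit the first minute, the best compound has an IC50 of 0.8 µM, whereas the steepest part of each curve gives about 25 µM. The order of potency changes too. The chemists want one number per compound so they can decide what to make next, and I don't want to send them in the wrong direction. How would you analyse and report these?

Give the chemists the IC50 from the steepest slope, so about 25 µM for that compound, and flag lag extension separately. The 0.8 µM mostly measures delayed activation, probably because the flavonoids reduce the active-site iron or suppress the hydroperoxide build-up needed to oxidise it. Ranking on that risks optimising antioxidants.

1. Reanalyse with a sliding window of about 30 seconds, using the same rule for every well. Normalise maximum rates to same-plate DMSO controls.
2. Define the lag by where that tangent crosses the starting absorbance, and report its extension at one concentration, say 3 µM.
3. Retest a few compounds with 2 to 5 µM 13-HPODE added before the enzyme. If the lag collapses and the two IC50s converge, delayed activation is confirmed. Use this primed assay for the series, reporting confidence intervals from three independent runs at a fixed, stated substrate concentration.
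4. If the lag persists, scan the compound's spectrum during the reaction. It may be getting consumed, in which case the late slope understates its potency.
5. Check the leaders with 0.01% Triton X-100 to expose aggregation. Run matched enzyme-free blanks and keep total absorbance below about 1.5, since both Triton and flavonoids absorb at 234 nm.

I'd treat the ranking as provisional until the primed results are in.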